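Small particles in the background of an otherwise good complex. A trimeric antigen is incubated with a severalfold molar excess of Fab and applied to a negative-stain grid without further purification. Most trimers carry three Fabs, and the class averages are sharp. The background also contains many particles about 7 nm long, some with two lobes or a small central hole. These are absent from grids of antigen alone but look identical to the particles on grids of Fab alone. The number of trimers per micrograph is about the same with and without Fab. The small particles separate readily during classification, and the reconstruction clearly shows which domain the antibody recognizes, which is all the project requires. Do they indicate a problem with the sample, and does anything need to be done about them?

No, they do not indicate a problem, and nothing needs to be done about them. They are the excess, unbound Fab. A Fab is about 7 nm long, and in negative stain its variable and constant regions often appear as two lobes with a small hole between them. The match to the Fab-only grids and their absence from the antigen-only grids confirm the assignment.

Free Fab is expected when a severalfold excess goes onto the grid without purification. The main alternative would be that the antibody breaks the trimer into smaller pieces, but the unchanged trimer count and sharp, mostly fully occupied classes give no reason to suspect that. The excess is also useful, because it helps keep the binding sites filled when the sample is diluted.

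Exclude the small particles during classification, as you already have, and use the reconstruction for the domain assignment. In the methods, state that complexes were formed with excess Fab and imaged without further purification, and that free Fab was removed computationally. Keep a representative micrograph of each control, since those will answer the question if a reviewer raises it.

For further antibodies, the same protocol is a sensible default. It would only be worth changing if a future sample were so crowded that free Fab interfered with picking or alignment. In that case, reduce the excess to about 1.5 Fabs per binding site, or remove it by size-exclusion chromatography if the complex is stable enough. Both can cost occupancy with weaker binders, so neither is worth doing for this sample.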